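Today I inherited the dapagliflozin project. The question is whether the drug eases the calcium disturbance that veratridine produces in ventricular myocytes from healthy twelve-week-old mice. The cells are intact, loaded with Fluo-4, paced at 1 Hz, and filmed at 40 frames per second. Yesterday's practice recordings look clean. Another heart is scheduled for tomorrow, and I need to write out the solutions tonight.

Copying a micromolar dose from voltage-clamp papers is the standard move, but it could overshoot a hundredfold and overload these cells irreversibly. Without a pipette controlling things, each beat adds sodium, and calcium follows through the exchanger. I will begin around 20 nmol/L veratridine and count transients between stimuli, expecting some within minutes. That value is only lightly tested, so I will adjust downward for impending hypercontracture or slightly upward for unbroken rhythm. Dapagliflozin goes in only once I have sustained extra events in cells that outlast the protocol.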